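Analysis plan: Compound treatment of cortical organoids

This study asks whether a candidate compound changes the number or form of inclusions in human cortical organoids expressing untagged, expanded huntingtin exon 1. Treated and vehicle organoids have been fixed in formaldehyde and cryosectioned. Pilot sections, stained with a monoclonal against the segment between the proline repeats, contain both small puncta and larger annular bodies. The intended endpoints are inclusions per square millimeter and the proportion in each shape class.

These images arise wherever an antibody finds its epitope available, so they reflect the clone as well as the deposit. An annulus in one stain can be solid in another, and a treatment that changes epitope availability could resemble clearance.

Both endpoints will therefore use dual staining. We will screen several antibodies against the pure proline repeats on spare sections, then combine one from a different host with the pilot antibody. Retrieval will be omitted because it may alter the contrast between them. Organoids lacking the transgene will define background.

Counts will include objects detected in either channel. A blinded scorer will use profiles through each center to classify every object as ringed, filled or unlabeled per antibody.

Annuli filled by the partner antibody will be reported as differing in epitope availability between rim and core, with general antibody exclusion unlikely. Annuli in both channels will leave penetration, masking and epitope loss unresolved. Intensity will not stand in for protein mass.

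The supporting evidence is largely qualitative and comes from other systems, so the screen will check whether it applies to organoids.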